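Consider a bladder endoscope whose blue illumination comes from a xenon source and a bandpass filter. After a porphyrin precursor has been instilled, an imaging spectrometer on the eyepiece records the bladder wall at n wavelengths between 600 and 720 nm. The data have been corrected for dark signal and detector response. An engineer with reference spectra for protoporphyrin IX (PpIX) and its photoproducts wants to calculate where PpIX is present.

Light reaching the detector adds, so the spectrum is

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + U(λ) + L(λ),

where Pₖ are photoproducts, U is autofluorescence and L is reflected lamp light that passed the excitation filter. Because L is real light, dark and response corrections leave it in place.

Set x = (λ − 660)/60. To first order, U = u₀ − u₁x and L = l₀ + l₁x, with u₁ and l₁ positive when autofluorescence falls and leakage rises. Hence

U + L = b₀ + b₁x, with b₁ = l₁ − u₁.

Reflection varies between pixels, so this difference has no fixed sign. Imposing the usual falling background forces any rise into the amplitudes and residuals. Solve by least squares with a and cₖ nonnegative and both b coefficients free.

For a design matrix A with m columns, s² is the residual sum of squares divided by n − m, and the covariance is approximately s²(AᵀA)⁻¹. Declare detection where a exceeds its 99.99% confidence half-width.

Linearity is an approximation, so add curvature only if blank residuals show systematic structure.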